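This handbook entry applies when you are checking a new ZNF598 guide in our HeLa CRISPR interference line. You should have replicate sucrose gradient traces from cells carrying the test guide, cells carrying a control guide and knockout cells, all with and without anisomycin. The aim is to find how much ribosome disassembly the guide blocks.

The usual approach scores halfmer loss, but anisomycin-induced halfmers survive ZNF598 deletion, so it understates inhibition.

1. Measure polysomes, 60S and 80S as fractions of ribosomal absorbance, because ZNF598 shifts polysomes into both peaks. Record halfmers separately.
2. Subtract unstressed from stressed fractions to get Δ, which removes baseline differences.
3. Calculate 100 × (Δcontrol − Δguide)/(Δcontrol − Δknockout), since knockouts may still respond.
4. Average only regions whose controls separate beyond noise, because small denominators magnify error.

This score is provisional, so confirm that your stressed knockout retains polysomes and gains less 60S and 80S.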